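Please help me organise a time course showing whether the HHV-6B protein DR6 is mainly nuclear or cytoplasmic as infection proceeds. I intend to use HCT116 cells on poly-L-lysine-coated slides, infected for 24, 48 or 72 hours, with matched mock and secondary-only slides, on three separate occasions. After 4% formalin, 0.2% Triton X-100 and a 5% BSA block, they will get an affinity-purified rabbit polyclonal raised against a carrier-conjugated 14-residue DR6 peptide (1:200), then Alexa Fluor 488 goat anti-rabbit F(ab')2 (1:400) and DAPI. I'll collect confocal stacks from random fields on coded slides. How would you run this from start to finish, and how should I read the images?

An infection-dependent signal could arise if a viral Fc receptor captured the rabbit IgG. Mock and secondary-only slides would miss this, and a F(ab')2 secondary would not prevent it. However, such receptors are a feature of herpes simplex virus and cytomegalovirus, and are not established for HHV-6B. HCT116 cells are epithelial and should contribute little Fc binding themselves. With an affinity-purified antibody, this is unlikely to dictate the pattern, and concentration-matched nonimmune rabbit IgG on infected cells checks it cheaply.

Seed cells to remain subconfluent at 72 hours, and infect at a constant dose alongside mocks. At each time, fix for about 15 minutes, permeabilise for 10 and block for an hour. Apply primary overnight at 4°C and secondary for an hour, washing between steps, then add DAPI. A mouse antibody against viral p41 in another channel usefully identifies infected cells. Keep confocal settings fixed and unsaturated.

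Segment nuclei and cell outlines in three dimensions, since infected cells may round up. Subtract background, then report each infected cell's nuclear-to-cytoplasmic mean intensity and nuclear fraction of total signal, summarised per experiment. Signal clearly above controls can be read as DR6: a nuclear fraction above half means mainly nuclear, and a changing fraction indicates a shifting distribution. Score cells at background as undetectable.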